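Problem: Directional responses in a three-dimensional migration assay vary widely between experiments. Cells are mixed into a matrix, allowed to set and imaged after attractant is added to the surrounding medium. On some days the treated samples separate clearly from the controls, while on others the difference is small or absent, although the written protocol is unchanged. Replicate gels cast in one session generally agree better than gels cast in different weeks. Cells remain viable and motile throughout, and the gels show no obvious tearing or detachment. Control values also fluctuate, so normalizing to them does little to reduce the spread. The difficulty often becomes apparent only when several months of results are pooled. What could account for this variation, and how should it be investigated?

The likeliest cause is variation in how the matrix sets, since gels agree within a session and the controls also move. However, cells and attractant are shared within a session too, so they need separating experimentally. I would consider these in order:

- Gel structure may be changing. In collagen, small differences in pH, temperature and time on ice alter pore size, while pipetting and contraction align fibers and steer even control cells. Reserve one lot, check the final pH is 7.2 to 7.4, time the casting and set gels on a prewarmed metal block.
- The gradient may differ during imaging. It builds and fades, so gel size, distance from the edge and delays all matter. Fix these, and check the profile with fluorescent dextran of similar size to the attractant.
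- Cell responsiveness may vary despite normal motility. Standardize passage, harvest density, activation and serum lot, and measure the receptor by flow.
- The attractant may be losing potency. Use single-use aliquots from one lot, with carrier protein if appropriate.
- Drift or flow may be adding false direction. Equilibrate the stage, limit evaporation and embed beads so their movement can be subtracted.

Start with the existing data. Plot raw control and treated values by date, marking lots, operator and passage. A step suggests a changed reagent, and a gradual decline suggests aging stocks or cultures. Shifts in control speed point to matrix or cells, whereas directional bias in controls points to alignment or drift.

Then, in one session, cross two independently prepared gel mixes with two cell batches and fresh versus current attractant, using duplicate gels and matched blanks. See which factor the response follows, and repeat on another day. Confocal reflection imaging will show collagen differences directly, and a parallel transwell tests cells and attractant without the gel.

If nothing stands out, run every comparison within a session, include a frozen reference cell batch, and analyze session as a block, using sessions as your replicates.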